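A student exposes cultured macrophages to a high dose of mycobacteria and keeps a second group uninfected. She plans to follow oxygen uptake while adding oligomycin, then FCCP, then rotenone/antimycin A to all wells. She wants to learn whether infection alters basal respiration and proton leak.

**What could mislead her?** In heavily infected cells, this sequence can leave final uptake above the starting rate. Subtracting it as background makes both parameters negative.

**What should she change?** Each group needs parallel wells given vehicle instead of FCCP. She should subtract their mean minimum after rotenone/antimycin A from the last baseline for basal respiration, and from the oligomycin minimum for leak.

**How will she know it mattered?** Supporting evidence is sparse, so she should compare endings with and without FCCP. A higher ending with FCCP reveals bias, even when results stay positive.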